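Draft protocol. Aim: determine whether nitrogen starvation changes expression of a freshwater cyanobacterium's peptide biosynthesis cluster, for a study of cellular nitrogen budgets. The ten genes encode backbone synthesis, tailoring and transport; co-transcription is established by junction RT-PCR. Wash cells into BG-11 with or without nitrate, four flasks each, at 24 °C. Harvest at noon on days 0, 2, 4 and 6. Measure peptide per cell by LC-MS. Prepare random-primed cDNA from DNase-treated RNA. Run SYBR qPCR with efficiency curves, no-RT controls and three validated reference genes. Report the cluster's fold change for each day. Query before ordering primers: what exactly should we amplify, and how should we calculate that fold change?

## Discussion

With co-transcription established, the usual choice would be one amplicon in a backbone gene, standing for all ten. Could that gene fall while its neighbours hold steady or rise? Junction RT-PCR shows that some transcripts span adjacent genes, but it does not exclude internal promoters, early termination or segments that decay at different rates. Nitrogen starvation changes promoter use in cyanobacteria through NtcA and alternative sigma factors, and slower translation can expose long messages to degradation. Synthesis, tailoring and transport genes could therefore respond differently. I cannot say that they will, but the risk seems substantial.

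Would the existing controls reveal it? Efficiency curves, no-RT controls and validated references handle amplification, genomic DNA and normalisation, while noon harvests limit daily rhythms. None tests whether one gene represents the others. Nor does LC-MS, since peptide per cell also depends on precursors, export and division. Nine extra primer pairs seem cheap against a misleading nitrogen budget.

I would therefore amplify a unique 80 to 150 base pair region inside each of the ten genes, avoiding repeated synthetase domains. For each gene and flask, I would raise the measured amplification factor to the power of the mean day 0 Cq minus the sample Cq, then divide by the geometric mean of the three reference quantities calculated likewise. Each day's log2 fold change is the mean log2 value of the four starved flasks minus that of the four nitrate flasks from the same day, with a confidence interval based on flasks.

Order primers for all ten genes and report each separately. Give their geometric mean as the cluster's fold change only on days when they agree within a preset margin, such as 1.5-fold. Otherwise, report the gene profile as the result.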